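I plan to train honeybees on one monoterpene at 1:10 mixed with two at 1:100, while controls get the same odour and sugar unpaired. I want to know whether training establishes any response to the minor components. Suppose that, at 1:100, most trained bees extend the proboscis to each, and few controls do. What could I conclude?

Most people would ask whether sugar simply made the bees excitable, but your unpaired controls cover that.

A subtler issue is that an all-or-none response can top out long before its underlying cause does. At training concentrations, bees can answer weakly and strongly learnt components equally often, probably because a slight memory is sufficient. That may well happen here, and it would spoil a ranking.

You, however, are asking only whether there is a learnt response. A ceiling can make a small memory look large, but it cannot create a gap between paired and unpaired bees. Test at 1:100 as planned and compare the groups. Your supposed result would show that blend training establishes a conditioned response to both minor components.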